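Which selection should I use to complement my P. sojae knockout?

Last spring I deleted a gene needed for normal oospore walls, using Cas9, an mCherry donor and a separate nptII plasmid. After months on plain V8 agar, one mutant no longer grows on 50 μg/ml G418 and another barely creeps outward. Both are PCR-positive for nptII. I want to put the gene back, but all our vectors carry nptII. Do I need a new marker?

Best answer: Probably not. A fully silent resident nptII does not stop a fresh copy from conferring resistance, so the positive PCR is no obstacle. Drop the creeping mutant, because partial silencing gives many false positives. For the other, confirm by RT-PCR that nptII transcript is undetectable, with actin and a resistant line as controls. Check that its protoplasts, given no plasmid, regenerate well without drug but yield no colonies on 50 μg/ml G418. Then transform with fresh nptII, select at that concentration and genotype. Few recipients have been tested, so keep that control in every run.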